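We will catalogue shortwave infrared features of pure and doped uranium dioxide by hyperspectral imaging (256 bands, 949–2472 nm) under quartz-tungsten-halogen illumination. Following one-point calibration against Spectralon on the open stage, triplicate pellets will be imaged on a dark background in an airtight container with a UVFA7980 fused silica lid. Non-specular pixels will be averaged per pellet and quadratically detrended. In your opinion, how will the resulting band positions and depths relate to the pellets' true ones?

The Spectralon is measured in the open, while the pellets are measured through the lid, so the lid's transmission is never divided out. UV-grade 7980 silica contains roughly 1,000 ppm hydroxyl, which absorbs near 1,380 and 2,210 nm and increasingly towards the long-wavelength limit.

Light crosses the lid twice. For a thickness of a few millimetres, I would roughly expect a dip of several percent at 1,380 nm and ten percent or more at 2,210 nm. These could rival the features of dark uranium dioxide. Quadratic detrending will remove smooth baseline changes but leave these bands, and all three replicates will reproduce them.

The catalogue will therefore contain false bands shared by pure and doped pellets, and real bands overlapping them will have distorted depths and centres. Elsewhere, positions should be about right, although lid reflections may alter depths somewhat. Calibrate with Spectralon under the same lid in the same geometry before assigning anything near those two wavelengths to the pellets.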